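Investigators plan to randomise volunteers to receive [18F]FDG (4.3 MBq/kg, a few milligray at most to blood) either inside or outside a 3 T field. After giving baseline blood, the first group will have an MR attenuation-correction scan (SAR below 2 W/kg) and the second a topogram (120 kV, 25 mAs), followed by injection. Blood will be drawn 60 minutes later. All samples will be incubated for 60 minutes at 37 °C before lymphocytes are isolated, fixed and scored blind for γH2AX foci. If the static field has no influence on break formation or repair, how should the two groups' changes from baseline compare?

Counting γH2AX foci was largely established with brief external irradiation of cells that had a low background and were fixed at a known time. Your resting lymphocytes suit it, but FDG delivers its dose gradually and keeps doing so in the tube. The count will therefore reflect formation and repair together. With identical activity per kilogram and identical timing, that balance should be the same in both groups.

The preparatory scans deserve a look, because they follow baseline and differ between groups. A topogram gives roughly a tenth of a milligray averaged over the blood. At roughly 0.01 foci per cell per milligray, that adds about 0.001 foci per cell, with two hours for repair before isolation. To separate the groups appreciably, it would need to approach the tracer's dose, and it is probably ten or more times smaller. The MR scan is non-ionising, and heating below 2 W/kg is too slight to be a credible source of comparable damage.

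The field also bends positron paths, but it does not change their energy, and their range is already only a millimetre or two. Mean blood dose should be essentially unchanged.

You should expect both groups to show about the same small rise from baseline, roughly a few hundredths of a focus per cell at most, with no detectable difference between them. The rise itself may be hard to resolve against background, so matching results would exclude only a fairly large field effect.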